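Why might taking away something important change nothing?

Non-replicating HIV particles, opened with a pore-forming peptide, normally need the small molecule IP6 to stabilise their cores for DNA synthesis. At low peptide doses, synthesis continues without added IP6, possibly because leftover membrane supports the core. The assay then understates the requirement.

A plant immune receptor given a new recognition domain can still capture its former target from an extract. The remainder of the receptor maintains that association, so a successful change of specificity looks like a failure. In each case, the measurement cannot distinguish the support that was removed from one left behind.

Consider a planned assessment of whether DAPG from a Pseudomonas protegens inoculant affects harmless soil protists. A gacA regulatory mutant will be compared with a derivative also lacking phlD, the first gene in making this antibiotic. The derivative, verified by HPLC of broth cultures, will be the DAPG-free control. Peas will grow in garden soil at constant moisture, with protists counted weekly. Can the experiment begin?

The control has lost one source of a precursor, and will be used where another could replace it. Deleting phlD, which makes phloroglucinol, corresponds to withholding IP6. Soil, like the leftover membrane, may furnish what is missing. The downstream enzymes PhlABC resemble the rest of the receptor in being left functional, even without gacA.

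Conversion of added phloroglucinol occurs in culture and probably around roots. If it happens here, both treatments could expose protists to DAPG, and matching counts would be mistaken for evidence of safety.

The phlD deletion therefore cannot guarantee a DAPG-free control. Before starting, delete phlA in frame in the gacA background, which blocks conversion whatever the precursor's origin. Grow all three strains on agar with and without 50 µg/mL phloroglucinol, where HPLC should show restored DAPG in all but the phlA mutant. Then take all three into soil, checking that they colonise equally. A change in protist counts confined to the phlA mutant, and reversed by complementation, would implicate DAPG.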